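# Lower lysate background before setting an anisotropy detection limit

When you quantify protein in crude lysate by fluorescence anisotropy, spinning alone can leave a high but reducible background. In HEK293T freeze-thaw lysate read with nanobodies carrying the long-lifetime dye DAOTA (about 20 ns), background stays high after centrifugation. Adding a warm nuclease incubation before the spin lowers it enough to quantify the protein MK2. Blaming the optics or setting a detection limit after spinning alone would mistake removable background for the assay's floor.

The extra background probably comes from soluble DNA and RNA left in the supernatant. One possible explanation is that they raise viscosity and slow the free probe's tumbling. Another is that they bind the dye or nanobody. The improvement belongs to the whole step, however, because the warm incubation may itself break down or precipitate interfering material.

Copy the whole procedure before varying its parts. Freeze-thaw 1.5 × 10^7 cells three times in 300 µL of PBS (pH 7.2) containing 5 mM MgCl2, Triton X-100 and protease inhibitors. Add UltraNuclease, which digests both DNA and RNA, at 2 µL per 10^7 cells and incubate for 1.5 hours at 37 °C. Spin at 20,000 × g for 20 minutes at 4 °C and assay the supernatant. Expect lower background, but don't count on reaching the level in buffer.

To check the effect, split one lysate three ways: on ice, warmed without enzyme, and warmed with nuclease. Spin all three and read them with an irrelevant nanobody carrying the same dye, alongside that probe in buffer. A drop only with enzyme implicates nucleic acids. An equal drop in both warm tubes implicates the incubation, possibly through endogenous nucleases. If background stays high in all three, look for failed digestion, viscosity from other cell contents, optical background or nonspecific binding. Confirm that your target survives the incubation.

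The procedure also gives a working assay in HeLa lysate, but don't assume that the drop in background carries over to other cell types, tissues, lysis methods or dyes. Check first there, and before using a colder or shorter digestion.

Purified target in buffer gives specific signals without nuclease. Spinning alone is also enough if the control probe reads the same in untreated lysate as in buffer and spiked target gives the full signal window. If the probe reads just as high in plain buffer, check the optics, plate or probe first.

When spun lysate reads above buffer, run the warm nuclease step with its controls before blaming the optics, and set the detection limit from treated, target-free lysate at the same concentration.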